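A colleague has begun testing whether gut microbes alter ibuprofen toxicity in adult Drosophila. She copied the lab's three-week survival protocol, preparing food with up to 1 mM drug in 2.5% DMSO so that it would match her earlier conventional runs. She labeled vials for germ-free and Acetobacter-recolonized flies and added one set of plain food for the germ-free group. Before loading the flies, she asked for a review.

The food should be remade. Even where conventional flies tolerate it, 2.5% DMSO can kill germ-free adults, making ibuprofen seem more toxic without microbes. Her plain-food vials could reveal this, but three weeks would be gone with no usable dose-response curve.

She should rebuild the assay at 0.25% or less. Stock concentration equals dose divided by solvent fraction, so 1 mM at 0.25% requires 400 mM, added at 250 µL per 100 mL. It must dissolve completely before sterile filtration. Comparability then comes from running conventional flies again on the new food.

Support for this level is limited, so she should first compare vehicle with plain food in germ-free males and females separately, ideally for all three weeks.

Her controls also need extending. Recolonized flies can fare even worse than germ-free flies on dilute DMSO, so all three conditions need their own vehicle and plain-food vials. A gap within any pair calls for less solvent and a repeat. Once the pairs agree, she can judge ibuprofen against each condition's vehicle.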